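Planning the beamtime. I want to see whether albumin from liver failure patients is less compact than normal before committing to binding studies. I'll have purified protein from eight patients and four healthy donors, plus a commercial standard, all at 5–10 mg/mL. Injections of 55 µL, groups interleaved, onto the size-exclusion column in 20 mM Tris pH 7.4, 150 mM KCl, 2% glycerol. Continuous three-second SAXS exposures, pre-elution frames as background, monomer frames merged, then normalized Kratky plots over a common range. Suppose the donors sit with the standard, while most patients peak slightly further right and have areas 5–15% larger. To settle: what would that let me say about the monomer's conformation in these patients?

It would let me say that the albumin monomer in most of these patients is, on average, modestly less compact than normal while remaining largely folded. That is enough to justify the binding studies.

A dimensionless Kratky plot removes concentration and overall size, so differences reflect shape and flexibility. A compact globule peaks near qRg = 1.73 at a height of about 1.1. A shift to the right with more area over the same range indicates elongation or looser packing of the domains, whereas extensive unfolding would replace the bell with a plateau.

The column separates dimers and aggregates from the frames being merged, and interleaving keeps beam or column drift from tracking with group. Agreement between donors and the standard argues that purification itself isn't producing the change.

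The 5–15% describes curve area and cannot be read as a percentage unfolded. These averaged curves also won't distinguish a fixed open shape from greater mobility, or identify the cause. I'll compare each patient's shift with binding capacity next.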